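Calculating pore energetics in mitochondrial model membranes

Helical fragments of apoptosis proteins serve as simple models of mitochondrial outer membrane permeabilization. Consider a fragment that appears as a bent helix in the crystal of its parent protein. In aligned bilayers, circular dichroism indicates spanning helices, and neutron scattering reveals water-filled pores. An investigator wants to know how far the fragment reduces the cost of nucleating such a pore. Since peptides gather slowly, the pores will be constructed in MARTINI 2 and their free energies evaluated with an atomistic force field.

Secondary structure is an input to MARTINI 2 and should represent the pore-bound molecule. Here, all residues should be designated helical. Reproducing the crystal's bend as a turn seems more faithful, but it releases helical dihedral restraints and allows U-shaped insertion. A folded peptide stabilizes the pore less effectively and may persist for microseconds. Brief atomistic sampling preserves it, yielding an apparently converged cost that can be tens of kJ/mol greater. A continuous helix, by contrast, is still able to bend after backmapping.

Progress is measured by ξ, the smoothed proportion of slices in a membrane-crossing cylinder that contain water or phosphates. Coarse-grained slices measure 0.2 nm and atomistic slices 0.1 nm. Their number is tuned to give ξ ≈ 0.2 for a flat bilayer without peptide.

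Peptides are first adsorbed onto one leaflet. A 30,000 kJ/mol restraint brings ξ to 0.7 over 50 ns and maintains it for 5 µs, a wait that matters most in thick or cholesterol-rich membranes. If no peptide lines the defect, the run is restarted with a target 0.025 greater. The coordinate is then raised to 1 in stages of about 0.1, each lasting 500 ns.

Windows are drawn 0.05 apart up to 0.7 and 0.025 apart beyond, equilibrated for 500 ns, and backmapped. Each runs for about 50 ns, with force constants of 5,000 and 10,000 kJ/mol in the respective ranges. Weighted histogram analysis omits the opening 10 ns. The full procedure is performed for three replicas and a bare membrane.

Verification requires counting spanning and U-shaped peptides at both resolutions, confirming settled tilts, and checking that the profile flattens at the onset of lining. The helical default has only qualitative support from one peptide and force-field pairing, and reports from other laboratories vary. Where affordable, readers should test a hinged preparation and report it separately. A hinge should be retained when evidence shows sharp bending within pores.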